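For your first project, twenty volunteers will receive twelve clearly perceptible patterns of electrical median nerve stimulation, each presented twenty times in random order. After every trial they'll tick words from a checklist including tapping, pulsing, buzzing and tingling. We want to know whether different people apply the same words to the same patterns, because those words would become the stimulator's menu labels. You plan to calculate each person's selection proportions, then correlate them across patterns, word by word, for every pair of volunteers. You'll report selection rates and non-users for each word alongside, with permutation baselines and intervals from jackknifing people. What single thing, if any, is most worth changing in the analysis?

A useful menu label must be attached to the same patterns by different people. Correlating two volunteers' proportions across the twelve patterns tests whether their use of a word rises and falls together. Doing this word by word prevents a generally popular word, such as tingling, from creating apparent agreement merely by being ticked more often than the others.

Volunteers will also differ in their readiness to tick words. Two people could correlate perfectly although one rarely chooses the word, and anyone who never or always chooses it has no defined correlation. This would mislead if correlations stood alone, but the accompanying selection rates and non-user counts show whether agreement concerns a widely used word or only a minority's vocabulary.

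Sensitivity may differ between people and drift with adaptation. All patterns are clearly perceptible, however, so missed stimuli should contribute little, and random order keeps drift from being systematically tied to particular patterns. Remaining differences in sensation are part of what a shared label must withstand.

Sampling noise could weaken the correlations, but twenty roughly independent trials give each proportion a standard error of at most about 0.11. That is modest beside the large differences between patterns that a useful label would need to show. A word whose profile is swamped by such noise would make a poor label anyway.

Finally, the 190 pairs are not independent, because each volunteer appears in nineteen of them. Jackknifing whole people respects that dependence, while permuting pattern labels within each person gives an appropriate chance baseline for profiles of only twelve points.

The analysis carries little risk of mistaking response habits for shared meaning. Nothing needs changing, and it should proceed as planned.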